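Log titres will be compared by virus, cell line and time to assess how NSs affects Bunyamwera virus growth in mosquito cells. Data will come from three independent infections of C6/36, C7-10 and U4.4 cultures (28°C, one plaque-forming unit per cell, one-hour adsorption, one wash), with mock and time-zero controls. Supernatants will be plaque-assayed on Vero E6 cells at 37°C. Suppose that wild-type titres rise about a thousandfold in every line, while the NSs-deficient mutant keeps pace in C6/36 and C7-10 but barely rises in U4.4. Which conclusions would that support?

Each virus will be read as its rise over its own time-zero titre, which accounts for residual inoculum. Vero plaques may not equal mosquito-infectious units, but every sample goes through the same assay, so a constant difference in efficiency cancels from the fold rises. To create this pattern, the assay would have to miss nearly all mutant progeny from U4.4 while detecting both wild type from U4.4 and mutant from the other two lines. That is implausible, and Vero cells make no type I interferon to penalise the mutant.

Wild-type growth shows that U4.4 is permissive, and mutant growth in C6/36 and C7-10 shows that the mutant is not generally crippled. A consistent gap across the three infections, tested as a virus by cell line by time interaction, would therefore indicate a cell-dependent requirement, though titres alone will not identify the affected step or host defence.

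The result would support the conclusion that NSs is dispensable for growth in C6/36 and C7-10 but is needed for efficient production of infectious virus in U4.4 under these conditions.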